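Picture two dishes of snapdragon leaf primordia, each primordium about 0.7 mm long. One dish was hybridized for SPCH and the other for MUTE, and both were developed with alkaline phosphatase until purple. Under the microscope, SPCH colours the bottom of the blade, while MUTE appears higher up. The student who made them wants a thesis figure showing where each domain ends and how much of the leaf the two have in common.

You will be tempted to draw a line where the purple stops. But think about a single SPCH cell near the tip, surrounded by silent neighbours. The colour reaction may never show it, probably because it is not sensitive enough. Lose a few such cells and two overlapping domains can look almost separate.

So the student should change the detection. She can keep her two dishes and her DIG probes, because the gain comes from amplifying the signal and resolving cells. With newly hybridized primordia, she quenches native peroxidase, blocks, and applies mouse anti-DIG followed by a peroxidase-linked secondary, with washes. That enzyme deposits fluorescent tyramide near the transcript. Two days in ClearSee with 1% Calcofluor White make the tissue transparent and outline its cells.

Now she takes confocal stacks of the entire blade, marks epidermal cells containing granular clusters absent from sense controls, and compares their relative positions.

Will her boundary necessarily move? No. Support for this effect is narrow, and the two methods can agree. She finds out by looking in the region that seemed empty.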